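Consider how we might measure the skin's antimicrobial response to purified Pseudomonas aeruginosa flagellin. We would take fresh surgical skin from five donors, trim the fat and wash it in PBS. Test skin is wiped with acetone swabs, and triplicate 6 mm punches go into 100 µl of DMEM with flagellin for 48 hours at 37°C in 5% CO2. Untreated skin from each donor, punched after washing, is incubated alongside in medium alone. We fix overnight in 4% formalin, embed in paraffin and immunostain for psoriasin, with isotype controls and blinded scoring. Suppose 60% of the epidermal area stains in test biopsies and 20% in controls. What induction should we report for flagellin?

Let's write down what each arm receives. Test skin gets acetone and flagellin, while control skin gets neither. Both share the punch wound and 48 hours in culture, so the gap of 40 percentage points belongs to the two treatments together.

Could acetone supply much of that gap? It extracts stratum corneum lipids, and barrier disruption is itself a stimulus for psoriasin. The solvent evaporates in seconds, but the barrier defect persists, and keratinocytes respond over hours to a day or two, well within our incubation. If wiping alone raised staining from 20% to 40%, flagellin's apparent threefold effect would shrink to 1.5-fold. At 60%, it would vanish. A light wipe may do less, and flagellin is a credible inducer, but a wipe strong enough to let a protein in cannot be assumed inert. Because stained area depends on a detection threshold, even a modest rise in expression could move the score considerably. Isotype controls and blinding cannot separate these causes.

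We should also check the medium. A 6 mm punch that is 1 to 2 mm thick occupies roughly 30 to 60 µl, so 100 µl is only two or three tissue volumes. It holds about 0.55 µmol of glucose in low-glucose DMEM or 2.5 µmol in high-glucose DMEM. At a rough consumption of 0.5 µmol per day, the former could run out. Both arms share that stress, so it is more likely to distort the response than create the gap, but we should use more medium or refresh it.

We cannot report a flagellin-specific induction from these data. We can report threefold greater stained area, 60% against 20%, for acetone plus flagellin versus untreated skin. To get flagellin's contribution, we need identically wiped skin from each donor, incubated with flagellin's buffer, as the baseline.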